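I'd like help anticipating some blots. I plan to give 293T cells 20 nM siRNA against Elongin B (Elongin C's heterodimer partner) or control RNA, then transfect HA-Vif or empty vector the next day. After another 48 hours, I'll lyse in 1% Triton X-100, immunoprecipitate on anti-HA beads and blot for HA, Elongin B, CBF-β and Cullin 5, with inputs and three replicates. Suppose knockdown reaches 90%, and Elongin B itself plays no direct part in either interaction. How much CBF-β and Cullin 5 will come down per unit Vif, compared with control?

Elongin B and Elongin C work as a tight heterodimer. Elongin C binds Vif's BC box and, together with Vif's zinc-binding region, forms the docking surface for Cullin 5. Elongin B supports Elongin C, which folds poorly and tends to be degraded without it. CBF-β binds a separate surface, mainly in Vif's N-terminal region, and helps Vif fold.

That raises the question of whether your siRNA effectively removes both Elongins. For it not to matter, Elongin C would have to remain stable and functional with only a tenth of its partner. That is unlikely over three days, especially with overexpressed Vif competing for the remaining dimer. The control cells suffer no such loss, and normalising to HA will not correct for it.

I therefore expect Cullin 5 per unit Vif to fall substantially, even though Elongin B has no direct role in the interaction. It need not fall by exactly 90%, because the amount recovered depends on how much dimer remains relative to Vif.

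CBF-β is less predictable. It can bind Vif without the Elongins, so it should be better preserved than Cullin 5. However, Vif is prone to misfolding and aggregation when its partners are missing, so CBF-β recovery may also drop. I would not assume it stays at the control level, and its size has to be measured. Neither decrease would demonstrate a direct role for Elongin B.

Add Elongin C to your input and eluate blots, and check the Triton pellet for HA-Vif. Rescue with siRNA-resistant Elongin B will establish that the effect is on target, but it will restore Elongin C too, so it cannot separate their roles. Testing direct involvement requires purified components or Elongin B mutants that retain Elongin C binding. Report any change in this experiment as a consequence of depleting the Elongin BC complex.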